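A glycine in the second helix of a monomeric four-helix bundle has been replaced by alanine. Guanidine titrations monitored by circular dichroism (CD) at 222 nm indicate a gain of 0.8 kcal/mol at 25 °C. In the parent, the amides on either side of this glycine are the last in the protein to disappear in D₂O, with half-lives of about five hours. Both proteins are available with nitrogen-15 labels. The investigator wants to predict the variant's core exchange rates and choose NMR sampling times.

A CD titration can overstate a global gain when the modification steadies a helix that frays independently of the core. That helix contributes ellipticity but has little influence on the slowest amides. Here, however, the substitution lies among the slowest amides themselves. It acts on the last structure to open, so the ordinary prediction is appropriate and needs no discount.

1. Calculate the expected slowing as exp(ΔΔG/RT). With RT equal to 0.592 kcal/mol, the factor is about 3.9, giving a variant half-life near 19 hours.

2. Prepare both samples at the same concentration, pD, salt content and temperature. Keep these as close as possible to the titration conditions, since stability depends on them.

3. Start exchange in D₂O and record serial two-dimensional spectra from about a quarter of each protein's expected half-life to three half-lives. This means roughly 1 to 15 hours for the parent and 5 to 60 hours for the variant. Take an initial spectrum of each as well.

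4. Fit each peak's intensity to a single exponential to obtain k_observed. Calculate k_intrinsic for the sequence and conditions, remembering that the substitution changes it locally, and form the protection factor PF = k_intrinsic/k_observed.

5. Confirm that exchange is in the EX2 regime, in which reclosing is much faster than chemical exchange. Observed rates should track intrinsic rates over a small pD change that leaves stability unaltered.

6. Compute ΔΔG = RT ln(PF_variant/PF_parent) for the most protected amides, and report their mean and its uncertainty. List faster sites separately, because they can exchange through local openings.

The result should lie near 0.8 kcal/mol, within the combined errors of the two measurements.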